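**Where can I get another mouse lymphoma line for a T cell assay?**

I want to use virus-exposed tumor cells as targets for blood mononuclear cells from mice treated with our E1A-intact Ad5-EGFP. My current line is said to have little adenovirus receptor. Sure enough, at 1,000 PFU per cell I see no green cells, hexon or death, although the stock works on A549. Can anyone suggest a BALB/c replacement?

**Accepted answer**

You may already have a usable target. Neither the receptor's reputation nor those negative assays proves that the virus stayed outside. Mouse tumor cells can express E1A without anything later becoming visible, yet put more MHC I and CD80 on their surface and respond to the virus in animals.

Let an E1A Western make the decision. Use 0, 10, 100 and 1,000 PFU per cell, harvest at 24 and 48 hours, and run A549 in parallel. Add a lane of cells washed straight after virus addition, so you can recognize protein carried in with the stock. If fresh E1A appears, keep your line. Go shopping only if it is absent at 1,000 while A549 is positive.

With E1A confirmed, check both surface markers at roughly 100 PFU per cell. Include the whole live population, since a green gate would discard your targets. Then compare killing of exposed and mock targets by cells from treated and untreated mice. That check matters because the evidence comes from one melanoma model, where viral peptide presentation was only inferred.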